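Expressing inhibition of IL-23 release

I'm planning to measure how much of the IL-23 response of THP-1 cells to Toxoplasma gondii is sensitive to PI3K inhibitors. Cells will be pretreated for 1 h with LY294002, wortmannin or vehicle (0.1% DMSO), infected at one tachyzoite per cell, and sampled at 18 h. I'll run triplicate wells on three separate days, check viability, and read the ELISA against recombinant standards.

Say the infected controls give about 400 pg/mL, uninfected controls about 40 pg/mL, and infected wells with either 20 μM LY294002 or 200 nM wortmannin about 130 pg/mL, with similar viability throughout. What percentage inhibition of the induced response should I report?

Since you want inhibition of the induced response, the 40 pg/mL released without infection has to come off both infected values. That leaves 360 pg/mL induced in the controls and 90 pg/mL with either inhibitor.

DMSO can alter cytokine release, so it is fair to ask whether the solvent explains part of that drop. However, your controls receive the same 0.1%, so any solvent effect is already present in the 400 pg/mL reference. This concentration is also generally well tolerated by THP-1 cells, and it cannot account for a difference between wells that all contain it.

The subtraction also assumes that the inhibitors leave basal release unchanged. Even if they abolished it, the induced response with drug would be 130 pg/mL and inhibition would be about 64%. That extreme still gives the same broad conclusion, and a partial change in baseline would move the figure by only a few points.

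As for attribution, LY294002 has targets besides PI3K, and wortmannin is short-lived in medium. But wortmannin binds PI3K covalently, so its effect outlasts the free drug, and agreement between two chemically different inhibitors at conventional doses makes an unrelated off-target effect less likely. Similar viability also argues against simple cell loss. Your stated quantity, sensitivity to PI3K inhibitors, is what this design measures.

Report about 75% inhibition of infection-induced IL-23 release for each inhibitor, calculated as 100 × (400 − 130)/(400 − 40). Work it out against each day's own controls, average the three days, and state that the uninfected baseline was subtracted. The unsubtracted figure, 67.5%, describes the reduction in total IL-23.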